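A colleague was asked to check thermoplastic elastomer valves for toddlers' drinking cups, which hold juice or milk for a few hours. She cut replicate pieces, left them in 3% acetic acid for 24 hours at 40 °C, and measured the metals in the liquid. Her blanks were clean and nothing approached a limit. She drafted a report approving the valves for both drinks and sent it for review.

The work supports juice, but milk should be reported as untested. Acid seems the harshest choice for metals, yet an elastomer can shed much more nickel or lead into 50% ethanol, which stands in for milk. With lead, the gap can exceed a hundredfold and overturn a clear pass. She should expose new pieces to 50% ethanol at the same time, temperature and area-to-volume ratio, alongside ethanol blanks. Approval for both drinks then requires each element's larger result, from either liquid, to meet its limit.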